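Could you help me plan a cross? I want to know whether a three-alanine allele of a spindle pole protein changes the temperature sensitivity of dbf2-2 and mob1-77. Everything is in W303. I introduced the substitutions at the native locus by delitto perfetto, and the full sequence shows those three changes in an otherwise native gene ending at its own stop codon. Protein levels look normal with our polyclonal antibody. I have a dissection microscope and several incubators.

You can cross the strain you have. The time to rebuild first is when a phosphosite allele comes fused to a tag. The combination can change enhancement into suppression or the reverse, and a tagged wild type cannot rule that out. Your sequence shows only the three substitutions and the native stop, so proceed in the standard way.

1. Mate your strain to each conditional mutant, isolate diploids, and sporulate them.
2. Dissect tetrads and germinate at 23°C, giving sick double mutants their best chance. Record dead spores and infer their genotypes where possible.
3. Follow your unmarked allele by PCR or sequencing. Genotype the conditional alleles directly too, because a suppressed double could pass for wild type on a warm plate.
4. Confirm that the conditional single mutants are still temperature-sensitive. Take particular care with mob1-77, since W303 can carry a dominant suppressor of it.
5. Grow several independent doubles, both kinds of single-mutant sibling, and wild type at 23°C. Equalize their densities and spot tenfold dilutions on the same plates. If available, a spo12Δ combination known to be viable but sicker provides a control for detecting enhancement.
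6. Incubate replicate plates from 23°C to 37°C, with closely spaced temperatures around each conditional mutant's limit. Photograph them at matched times.
7. Score growth beyond that limit as suppression. Score failure where both singles grow as enhancement. Require the independent doubles to agree.
8. If you want to say anything about exit timing, follow synchronized cells for spindle breakdown, Cdc14 release and resequestration, and cell separation. Colony size does not measure those events.

Report a reproducible difference as an interaction with your three-alanine allele. Keep the mechanistic claim modest, because alanine substitutions can do more than prevent phosphorylation.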